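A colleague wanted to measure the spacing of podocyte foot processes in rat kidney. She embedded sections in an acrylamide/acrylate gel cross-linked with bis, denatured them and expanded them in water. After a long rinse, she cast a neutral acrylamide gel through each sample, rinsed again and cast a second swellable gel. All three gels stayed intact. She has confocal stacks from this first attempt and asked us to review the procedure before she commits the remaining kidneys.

Her procedure needs a radical quench between castings. Some bis reacts at only one end, leaving attached vinyl groups that rinsing cannot remove. The next gel can bond to them, which should make swelling smaller or less even. She should gently agitate both the first gel and, later, the neutral gel in monomer-free water containing 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C. Each treatment needs two 30-minute water washes, at 37 °C and then room temperature. The gain in kidney is uncertain, so she should compare expansion and distortion against adjacent untreated sections.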